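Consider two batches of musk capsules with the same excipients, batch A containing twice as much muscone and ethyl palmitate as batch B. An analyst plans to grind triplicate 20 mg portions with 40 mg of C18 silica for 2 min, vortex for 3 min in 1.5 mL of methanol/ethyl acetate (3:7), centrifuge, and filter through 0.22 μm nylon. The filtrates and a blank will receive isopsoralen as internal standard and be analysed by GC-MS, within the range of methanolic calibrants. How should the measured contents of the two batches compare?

I first wonder what the C18 does besides dispersing the powder, since muscone and ethyl palmitate are both hydrophobic and would stick firmly from water. Here, though, 40 mg of sorbent meets 1.5 mL of solvent that is mostly ethyl acetate, a strong eluent for both. That solvent should also keep them off the nylon, which tolerates it well. Some material may stay on the mortar, and a little muscone could evaporate, but it is high-boiling and grinding lasts only two minutes.

Isopsoralen is added after filtration, so it won't correct those losses. Still, with identical excipients and handling, I expect each batch to lose a similar fraction, preserving the ratio. Distorting it would take a saturable loss comparable to the amount in batch B, which is implausible in this solvent.

Could methanol convert ethyl palmitate to its methyl ester, or ethyl acetate generate more from fats? Either needs catalysis or much harsher conditions than a few minutes at room temperature, so I'd expect negligible conversion.

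I therefore expect batch A to measure about twice batch B for both compounds. Any modest recovery loss or response difference from the methanolic calibrants would shift both batches' absolute contents similarly.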